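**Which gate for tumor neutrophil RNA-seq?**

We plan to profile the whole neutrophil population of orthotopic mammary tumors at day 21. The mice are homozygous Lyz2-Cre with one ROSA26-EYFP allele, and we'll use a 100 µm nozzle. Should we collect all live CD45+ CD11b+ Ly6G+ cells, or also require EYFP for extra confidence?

**Best answer**

Most people would worry that Lyz2-Cre marks macrophages too, but Ly6G excludes those either way.

What matters more is that the second gate assumes a tag reaches everyone. Untagged cells go on working, so their contribution is overlooked. In transfected mast cell cultures, for instance, cells that miss the plasmid keep secreting and mask the gene's effect.

Your escapers would be EYFP-negative neutrophils. Discard them and you could mistake a minority's profile for the population's.

Use surface markers alone. Even with homozygous Cre, this reporter can mark only about a fifth of mammary tumor neutrophils, against 60–80% in healthy blood or spleen. Nobody knows why, and other labs' results are mixed, so check yours. Record EYFP without gating on it, and score the positive fraction against a Cre-negative tumor-bearing mouse.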